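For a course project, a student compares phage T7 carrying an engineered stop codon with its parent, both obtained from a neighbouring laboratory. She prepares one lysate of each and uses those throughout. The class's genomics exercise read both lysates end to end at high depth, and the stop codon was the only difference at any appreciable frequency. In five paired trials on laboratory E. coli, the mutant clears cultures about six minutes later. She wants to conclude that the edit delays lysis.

**1. When can a comparison like this point to the wrong cause?**

It can mislead when only the edited site has been verified. Borrowed or repeatedly grown phages may carry additional mutations, or may have been mislabelled, and the effects recur in every trial. In that case, the working stocks need a genome-wide comparison before the edit gets the credit.

**2. Does she need more sequencing or a repaired mutant?**

She needs neither. The class exercise already compared the full genomes of the same two lysates that she assayed, and it found nothing but the stop codon. A repaired mutant is meant to control for unintended changes, and a sequenced parent that matches everywhere else does that job.

**3. How should she analyse and report the result?**

She should subtract the parent's clearing time from the mutant's in each trial and give the mean delay with its confidence interval. Provided the interval excludes zero, she can conclude that the edit delays lysis under these conditions. Her claim concerns the edit itself, which could also affect an overlapping or adjacent gene.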